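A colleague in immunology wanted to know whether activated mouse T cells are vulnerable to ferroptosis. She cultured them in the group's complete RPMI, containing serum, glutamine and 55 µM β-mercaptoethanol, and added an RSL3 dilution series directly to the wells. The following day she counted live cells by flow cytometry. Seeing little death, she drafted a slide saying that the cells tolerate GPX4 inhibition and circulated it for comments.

Dosing in complete growth medium is customary, but here it leaves in a thiol that may conceal ferroptosis. β-Mercaptoethanol can blunt RSL3 even though the drug acts beyond the cysteine supply step. The evidence is mixed and may not extend to T cells, so she should check directly.

She should wash one batch, divide it between media with and without the additive, and repeat the titration using matching diluents. Each arm needs vehicle controls, especially because mouse T cells often need this supplement. If they cannot tolerate withdrawal, her slide should leave intrinsic resistance unresolved.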